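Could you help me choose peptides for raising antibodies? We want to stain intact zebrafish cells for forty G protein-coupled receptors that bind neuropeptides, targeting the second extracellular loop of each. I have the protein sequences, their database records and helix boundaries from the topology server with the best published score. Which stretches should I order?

Confirm the helices before ordering, because missing one can put your "extracellular" peptide inside the cell. Even a top-scoring, profile-based server can repeat that mistake across related receptors. Run several different predictors on well-characterized members of your subfamilies and compare them with the known topologies. Then locate the loop between helices four and five using curated annotation or, preferably, a consensus weighting each tool by its accuracy (0 to 1) and experimental evidence by about 20. Different labs find different tools best, so let your own comparison decide.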